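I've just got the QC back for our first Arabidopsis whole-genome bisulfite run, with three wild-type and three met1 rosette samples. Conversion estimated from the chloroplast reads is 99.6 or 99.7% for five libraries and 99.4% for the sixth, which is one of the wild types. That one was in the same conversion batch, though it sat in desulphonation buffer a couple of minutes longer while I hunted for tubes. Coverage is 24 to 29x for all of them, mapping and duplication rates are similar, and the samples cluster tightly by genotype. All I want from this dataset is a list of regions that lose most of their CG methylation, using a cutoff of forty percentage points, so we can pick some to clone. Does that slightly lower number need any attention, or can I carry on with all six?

Carry on with all six. A conversion rate of 99.4% is good, and the difference adds only about 0.2 to 0.3 percentage points of apparent methylation, which is negligible against a forty point cutoff. The extra couple of minutes in desulphonation buffer is no concern either.

Report the rates in your methods and call your regions as planned. When choosing ones to clone, favour those with good coverage and a consistent loss in all three met1 replicates.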